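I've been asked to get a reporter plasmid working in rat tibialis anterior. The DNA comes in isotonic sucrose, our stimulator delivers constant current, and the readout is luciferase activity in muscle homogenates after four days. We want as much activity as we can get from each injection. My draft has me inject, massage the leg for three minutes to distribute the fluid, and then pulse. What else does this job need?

The massage needs to go. In living mouse muscle, sucrose lowers conductance only briefly, and holding off constant-current pulses for one minute loses about half the expression. That is probably because the same current produces a weaker field once conductance rebounds.

Whether rat muscle follows the same clock is unsettled, but skipping the wait costs me nothing, so I'll assume it does. I'll connect the leads and enter the settings before inserting the needle, then fire as soon as the injection is finished, with the same timing in every rat.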